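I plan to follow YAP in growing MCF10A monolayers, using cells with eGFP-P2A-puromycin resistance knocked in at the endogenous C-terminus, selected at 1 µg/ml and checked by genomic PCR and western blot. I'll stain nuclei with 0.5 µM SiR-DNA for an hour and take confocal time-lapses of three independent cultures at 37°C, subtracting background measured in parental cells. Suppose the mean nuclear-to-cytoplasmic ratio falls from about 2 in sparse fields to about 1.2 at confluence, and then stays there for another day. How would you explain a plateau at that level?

The nuclear-to-cytoplasmic ratio reflects a balance of import, export and retention, because YAP keeps shuttling at any density. As cells crowd, they spread less, cytoskeletal tension falls and LATS phosphorylation favours cytoplasmic retention through 14-3-3. Some YAP still enters the nucleus and binds TEAD, so the ratio need not approach zero, or even fall below one.

Could the eGFP be preventing YAP from relocating properly? To explain the plateau, it would have to leave much of the protein unresponsive or stuck in the nucleus. Yet your fusion starts with the expected nuclear enrichment and loses it on crowding, which is the response you would want from native YAP. It is expressed from its own locus, so it should not overwhelm the retention machinery. A C-terminal tag can mask YAP's PDZ-binding motif, but that would tend to reduce nuclear accumulation, the wrong direction for explaining residual nuclear signal. A large pool of free eGFP could hold the ratio near one, but that would be evident on your western blot. The tag might shift the exact numbers a little, but nothing here suggests that it creates the plateau.

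The level itself is reasonable. A fall from 2 to 1.2 is a 40% reduction, leaving the nucleus only slightly brighter than the cytoplasm. Because the ratio compares concentrations and the cytoplasm has the larger volume, most of the YAP is then outside the nucleus. Confluence also does not mean maximal inhibition: cells on a stiff surface in growth medium still receive mechanical and growth factor signals, and strong nuclear exclusion generally needs tighter packing or withdrawal of those inputs. Shuttling takes minutes, so a day at one value means the balance has settled.

I would read the plateau as the new steady state of a confluent monolayer, in which contact inhibition has reduced nuclear YAP while continued import maintains a residual pool.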